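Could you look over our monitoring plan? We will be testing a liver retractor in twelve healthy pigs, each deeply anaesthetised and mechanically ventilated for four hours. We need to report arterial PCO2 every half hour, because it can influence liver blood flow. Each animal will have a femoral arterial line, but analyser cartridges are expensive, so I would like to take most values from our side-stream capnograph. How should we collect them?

Budget for blood gases at first. Ordinary end-tidal readings tend to run low because dead space dilutes the breath, and the gap varies too much for a fixed correction.

In stable, deeply anaesthetised adult humans having major surgery, a 10-second inspiratory hold followed by a 4-second expiration removes the average shortfall. That breath reads about 1–2 mm Hg above arterial PCO2, with individual errors up to about 8, though this doesn't show that dead space has gone. You can't assume the same agreement in pigs, so check it in several stable, passive animals.

1. Draw a blood gas and note the ordinary reading.
2. Set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, and read after the 4-second expiration alone.
3. If the circulation tolerates apnoea, hold at end-inspiration for 10 seconds and read the end of the first exhalation.
4. Restore your settings.

If long expiration alone matches the blood, use that. If only the hold matches, reading 1–2 high with a standard deviation near 3, use the hold. If neither does, or an 8 mm Hg error would change your management or conclusions, keep sampling blood.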